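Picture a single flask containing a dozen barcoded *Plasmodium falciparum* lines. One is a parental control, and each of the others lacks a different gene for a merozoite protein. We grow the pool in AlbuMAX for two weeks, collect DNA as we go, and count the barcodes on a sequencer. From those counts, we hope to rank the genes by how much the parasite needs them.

Notice that every invasion mutant here meets just one supplement. A knockout that nearly keeps pace in AlbuMAX may collapse in human serum, and deeper sequencing cannot reveal that. So build two pools. Let every line first spend two cycles separately in its destination medium, either 0.5% AlbuMAX II or 10% serum. Run replicate flasks together on shared red cells. Each mutant's cost is minus the slope of ln(mutant reads/control reads) against cycle. We know too little to predict which genes will shift, so compare the costs and publish both rankings.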